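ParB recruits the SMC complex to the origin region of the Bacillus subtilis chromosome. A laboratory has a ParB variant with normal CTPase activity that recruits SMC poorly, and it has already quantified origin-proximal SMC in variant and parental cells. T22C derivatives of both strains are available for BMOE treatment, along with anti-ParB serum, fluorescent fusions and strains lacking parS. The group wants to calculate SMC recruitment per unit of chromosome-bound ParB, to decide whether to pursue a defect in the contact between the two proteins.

The usual shortcut is to divide the SMC signal by the T22C dimer fraction, but that fraction does not measure bound ParB. In hydrolysis-proficient cells it is barely detectable even with every parS site present, apparently because much of the ParB in partition complexes has an open gate. The ratio would have little more than noise as its denominator. Adding E78Q or E111Q gives a strong band, but these proteins close largely without parS and spread differently along DNA. The denominator must come from a direct measurement.

1. Grow the parent, the variant and their parS-free controls under the conditions used for the SMC measurements. Keep hydrolysis intact and use untagged ParB, since tags can reduce enrichment.
2. Perform ChIP-qPCR with anti-ParB serum, after confirming that it recognizes both proteins similarly. Measure recovery relative to input at each parS site, its flanks and a distant locus. Use the parS-free controls as the baseline.
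3. Obtain ChIP-seq profiles, ideally adding the same proportion of spike-in material to each sample for scaling.
4. Choose windows from the observed profiles, wide enough to contain the entire enriched regions in both strains. Subtract background and sum the signal to obtain the occupancy, B. Peak height is unsuitable because the same amount of protein gives a lower peak when it spreads farther.
5. Image the fluorescent fusions and check that the fraction of ParB in foci, allowing for expression level, changes in the same direction as B.
6. With S as the background-subtracted SMC signal, calculate R = (S of variant / S of parent) / (B of variant / B of parent). Estimate its uncertainty from independent cultures.

An R near one means that reduced ParB occupancy could account for the lost SMC. An R well below one means that the bound ParB recruits poorly, which justifies testing the contact, although altered spreading or gate behaviour could also contribute. Because B is a relative occupancy, R compares strains and does not give a molecular stoichiometry.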